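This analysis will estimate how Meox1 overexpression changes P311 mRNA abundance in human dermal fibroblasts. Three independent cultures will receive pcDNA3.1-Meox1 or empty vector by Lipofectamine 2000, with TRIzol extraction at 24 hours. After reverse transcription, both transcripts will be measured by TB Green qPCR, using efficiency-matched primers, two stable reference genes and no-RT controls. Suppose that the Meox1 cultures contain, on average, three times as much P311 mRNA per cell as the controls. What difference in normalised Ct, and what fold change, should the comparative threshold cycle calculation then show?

If your calculation gave the wrong answer despite clean controls, I would look first at the step from RNA per cell to RNA per reference transcript. Should Meox1 raise both reference transcripts along with total RNA, they could look stable at equal RNA input while hiding part of the P311 increase. They would have to rise by 50% per cell to turn threefold into twofold. Nothing here suggests such a broad change within 24 hours, and both groups receive the same lipid treatment, so I would accept your references.

Plasmid carried through TRIzol is another candidate, since it can contribute to the Meox1 signal. However, it contains no P311 template, and your no-RT controls would reveal appreciable plasmid or genomic DNA amplification. It should not distort the P311 comparison.

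Incomplete transfection is common in dermal fibroblasts and would dilute the response of individual transfected cells. But your threefold figure is already the average across the culture, which is what a bulk extract measures, so no further correction applies.

You should therefore see a ΔΔCt of about −1.58 and a fold change of about 3. For each culture, subtract the mean Ct of the two reference genes from the P311 Ct, then subtract the mean empty-vector ΔCt from the mean Meox1 ΔCt. With near-perfect doubling, the difference is −log₂(3), so normalised P311 appears about 1.6 cycles earlier in the Meox1 cultures, and 2 raised to the power 1.58 is approximately 3. If your matched efficiencies are appreciably below 100%, use the measured amplification factor as the base. At 90%, for example, the gap would be about 1.71 cycles, which gives 3 with a base of 1.9, or about 3.3 uncorrected.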